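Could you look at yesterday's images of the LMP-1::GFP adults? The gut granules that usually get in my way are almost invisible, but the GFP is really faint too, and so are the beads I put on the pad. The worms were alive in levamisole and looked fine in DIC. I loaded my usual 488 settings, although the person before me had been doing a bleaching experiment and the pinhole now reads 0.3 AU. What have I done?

The pinhole is almost certainly the culprit. At 0.3 AU it rejects most of the light you'd collect at 1 AU, so GFP, granules and beads all dim together. The faint beads clear your worms of blame.

Set it to 1 AU, resave your settings, and compare the beads with an older image. If they're still faint, check the 488 power, gain, dichroic and emission window, then clean and re-immerse the objective. If that fails, ask the facility to check pinhole alignment and laser output.

The granules will come back with the GFP. Collecting at about 500 to 530 nm helps, and a sequential 405 nm image will identify them. Retake anything you meant to quantify, since yesterday's intensities aren't comparable with your other sessions.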